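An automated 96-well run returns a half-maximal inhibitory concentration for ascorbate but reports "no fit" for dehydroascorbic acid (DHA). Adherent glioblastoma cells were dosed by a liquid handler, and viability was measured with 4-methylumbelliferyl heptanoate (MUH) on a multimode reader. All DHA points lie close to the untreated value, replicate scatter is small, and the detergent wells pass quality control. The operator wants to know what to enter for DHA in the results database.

**Possible cause.** DHA may be inactive here, or MUH may be missing its effect. The signal reflects the esterase activity of the whole well. DHA can leave it nearly intact in glioblastoma cultures that have fewer cells and as little as half the control protein. Greater activity per remaining cell could explain this, but that is untested. Good precision, working detergent wells and a confirmed ascorbate curve cannot rule it out.

**Remedy.** Enter "no change detected by MUH; an effect may have been missed," and rerun DHA with sulforhodamine B (SRB) as a second readout.

1. Choose a density at which untreated wells respond linearly in both assays. Prepare one plate for 24 hours and another for 48 hours.
2. Reserve parallel wells for counting, preferably imaging them from before dosing.
3. Wash with PBS, dispense 100 µg/mL MUH in medium free of serum and phenol red, and hold at 37 °C for up to an hour. Read with 355 nm excitation and 460 nm emission.
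4. Take that plate straight to two cold PBS washes and fix with 10% trichloroacetic acid at 4 °C for 30 minutes. Give it four water rinses and let it dry.
5. Add 0.4% SRB in 1% acetic acid for 10–30 minutes, rinse with 1% acetic acid, and dry again.
6. Dissolve the stain in 10 mM Tris base and record absorbance at 520 nm minus 620 nm.
7. Convert each readout using 100 × (treated − blank) / (untreated − blank), and store both for every dose.

**Reading the outcome.** If SRB and counts decrease while MUH holds steady, record DHA as active but less potent than ascorbate. Reserve "kills cells" for results backed by a dead-cell stain. If all three stay level, record no detectable effect under these conditions. Evidence for this gap is limited and comes from larger wells, so let your own counts decide whether MUH can run alone.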